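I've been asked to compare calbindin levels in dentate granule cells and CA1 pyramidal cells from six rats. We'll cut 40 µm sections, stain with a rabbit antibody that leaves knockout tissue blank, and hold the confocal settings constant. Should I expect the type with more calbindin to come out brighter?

That would require one probe to report equally well from inside two kinds of cell. A probe can find all the right cells yet detect a different share of its target in each, and a blank knockout doesn't test this. In mouse retina, two parvalbumin antibodies can both match a genetic reporter while large ganglion cells are dim with one and bright with the other. Nobody knows why.

For calbindin this is only a suspicion, but if the richer type is detected less efficiently, I could get the order backwards.

So I won't predict even a ranking without an independent antibody. I'll co-stain with one from another host, preferably against another epitope, titrating both and including single-antibody controls and a fluorophore swap. Using masks from a separate marker, I'll compare the types with each antibody. I'll accept a difference if both give the same direction and their disagreement is small beside it.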